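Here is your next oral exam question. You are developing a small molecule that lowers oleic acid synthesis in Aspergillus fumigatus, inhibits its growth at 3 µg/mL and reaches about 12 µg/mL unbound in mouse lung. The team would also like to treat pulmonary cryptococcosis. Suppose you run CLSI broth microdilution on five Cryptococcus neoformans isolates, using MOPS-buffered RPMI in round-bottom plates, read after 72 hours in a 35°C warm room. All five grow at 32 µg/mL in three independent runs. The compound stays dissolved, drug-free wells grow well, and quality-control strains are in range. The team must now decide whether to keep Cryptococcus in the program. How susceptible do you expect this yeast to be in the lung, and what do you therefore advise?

The compound inhibits Aspergillus at a quarter of its unbound lung concentration, whereas Cryptococcus grows at nearly three times that concentration. Taken at face value, the yeast is out of reach, so I need to know whether the plate represents the lung.

Technical failure is unlikely. The compound stays dissolved, the controls behave, and five isolates agree across three runs. Seventy-two hours is appropriate for this slow grower. Rescue by external oleate could hide activity, but unsupplemented RPMI supplies no fatty acids, and host lipids would, if anything, make treatment harder. The two degrees between the plate and the body seem too little to close the gap.

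The atmosphere is a larger difference. A warm room contains about 0.04% carbon dioxide, while lung tissue sits near 5%. MOPS reproduces a physiological pH without reproducing that exposure. For Cryptococcus, an environmental yeast, host carbon dioxide is a substantial stress, and adapting to it involves membrane lipid remodeling. A cell that tolerates partial loss of oleate synthesis in air could therefore depend much more heavily on that pathway in the lung. All three runs share this omission, and the quality-control strains cannot reveal it.

The yeast might instead have an insensitive target or export the compound efficiently, and extra bicarbonate could even support fatty acid synthesis. The required shift is also at least several-fold, because I do not know how far above 32 µg/mL the true MIC lies. Still, the untested condition bears directly on the process this drug attacks.

I expect the yeast to be more susceptible in the lung than these plates suggest, and I advise keeping it for one deciding experiment. I would retest the five isolates side by side in air and 5% carbon dioxide, with matched pH and a drug-free growth control for each atmosphere. If the MICs fall comfortably below 12 µg/mL, the team should proceed to infected mice, and otherwise it should drop the indication. I am moderately confident about the direction of the shift, but I put the chance of it being large enough at somewhat less than even.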